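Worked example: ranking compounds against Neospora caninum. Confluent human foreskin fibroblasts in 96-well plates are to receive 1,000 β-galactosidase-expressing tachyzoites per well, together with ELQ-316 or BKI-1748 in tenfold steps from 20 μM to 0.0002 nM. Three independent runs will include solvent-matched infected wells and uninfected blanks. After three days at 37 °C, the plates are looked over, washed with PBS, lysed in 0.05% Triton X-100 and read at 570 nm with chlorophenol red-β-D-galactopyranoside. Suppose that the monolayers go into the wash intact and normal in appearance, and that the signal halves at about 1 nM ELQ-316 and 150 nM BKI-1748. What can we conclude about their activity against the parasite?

We are comparing the enzyme left in a treated well with that left in an infected solvent control, so let's ask what else could differ between them.

First, the wash removes free tachyzoites. If control parasites had destroyed their host cells while treated ones stayed inside, we would lose more signal from the controls, and the error would not cancel. But we started with only 1,000 parasites on a confluent sheet, and it is intact at three days. Some local egress is possible, but losses large enough to upset this ranking should have left obvious damage.

Second, a compound could lower the signal by harming the fibroblasts. They look normal, and the halving occurs far below the top dose, so this is a poor explanation. Solvent effects are matched, and the blanks remove host background. Direct inhibition of the reporter is also unlikely after free drug has been washed away.

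Third, tenfold steps locate each midpoint only approximately. We might be out by roughly two- or threefold, which is small beside a 150-fold gap.

We can conclude that both compounds inhibit N. caninum proliferation in these cells, with half-maximal concentrations of about 1 nM for ELQ-316 and 150 nM for BKI-1748. ELQ-316 is roughly two orders of magnitude more potent in this assay. Because the drugs were present from infection onwards, the result combines effects on invasion and replication, and it does not tell us whether parasites were killed or merely held back.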